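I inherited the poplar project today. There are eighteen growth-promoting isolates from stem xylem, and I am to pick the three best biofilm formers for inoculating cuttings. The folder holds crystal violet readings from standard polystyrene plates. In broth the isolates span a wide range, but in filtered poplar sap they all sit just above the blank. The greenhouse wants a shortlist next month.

I could rank the sap readings, but I might be ranking noise. Those plates lack anything like a cellulose-rich vessel wall, so I could discard good colonizers just because they cannot hold on to plastic in sap. Broth rankings need not carry over either. I should test the surface before raising the inoculum.

I will coat glass-bottomed wells with carboxymethyl cellulose–dopamine at 0, 5, 10 and 20 mg/mL in water, adding 20 µL of 1 M NaOH per mL. After a night at 37°C and three rinses, I will check them with Calcofluor White. Glass is the safer choice because this coating is untested on polystyrene.

A few isolates go first, in sap and broth, from OD600 0.1 for 24 hours at 28°C. I need growth readings to spot starvation, and matching cell-free wells because the coating may take up crystal violet. I will score the stained fraction of ten fields per condition across independent cultures.

The benefit is unproven for these isolates. Whichever surface best separates cultures from blanks gets the full screen.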